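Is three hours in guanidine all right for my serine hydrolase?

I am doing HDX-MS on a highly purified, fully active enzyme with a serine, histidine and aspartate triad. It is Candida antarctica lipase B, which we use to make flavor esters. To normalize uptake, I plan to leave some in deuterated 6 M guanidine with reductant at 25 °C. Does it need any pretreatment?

No, your plan is fine. Pretreatment matters for active proteases, which can chew themselves up during that incubation and so need controls made with and without an inhibitor. Yours is a lipase. It shares the triad with many proteases, but it does not digest protein chains.

Make the single control you describe, at the same deuterium fraction as your labeling, and process it like the other samples. For each peptide, divide the sample's mass gain over the undeuterated value by the control's mass gain, then multiply by 100.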